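"Neutral salt" on a bottle might persuade you that a reaction contains no base. Radiochemists use such a salt to flush fluorine-18 off a cartridge, yet their amino acid esters can still lose handedness on heating. The salt probably pushes basic ions off the resin and into the reaction.

Something similar troubles chemists who bridge two amino esters with a sulfamide. Base is added to drive the coupling, but with long heating, pure ingredients can become a stereoisomer mixture, probably through reversible proton removal. Carried in or added, an active ingredient can make extra molecular forms.

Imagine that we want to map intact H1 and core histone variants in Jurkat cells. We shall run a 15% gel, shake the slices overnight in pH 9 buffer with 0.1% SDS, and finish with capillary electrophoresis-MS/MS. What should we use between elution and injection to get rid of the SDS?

Ask what travels with the sample, because a leftover catalyst keeps working in the next step. Our eluate delivers base, much as the cartridge does. Add the standard precipitant, acetone, and it probably condenses into species that modify protein. Where the chemists get unwanted isomers, we get heavier histones, which dilute the true signals and masquerade as variants.

Specifically, acetone can produce +98 Da satellites, and it can also cost us all detectable H1. Although the chemists' trouble involves heat, ours is not dependably stopped by ice or by hurrying.

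Acidify instead. One volume of 100% (w/v) trichloroacetic acid to three of eluate gives 25%, and brings H1 down too. Allow 30 minutes on ice, spin, and only then rinse twice with cold acetone. Dry the pellet before you redissolve it at pH 9.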